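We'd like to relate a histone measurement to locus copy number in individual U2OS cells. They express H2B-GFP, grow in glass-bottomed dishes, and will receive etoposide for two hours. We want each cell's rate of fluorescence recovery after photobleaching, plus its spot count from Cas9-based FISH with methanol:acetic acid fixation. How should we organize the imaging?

It's tempting to try one final session, since signals often outlive rough handling. Even spiders long stored in 95% ethanol can yield readable RNA, probably preserved by dehydration. And although methanol:acetic acid extracts histones, antibody staining completed beforehand can survive without crosslinker, a result that varies among labs and needs checking wherever it's used.

But such survival requires a physical trace that holds the answer. Your measurement is the movement of histones in a living nucleus. Fixation ends that, however much fluorescence remains, so the conventional two sessions are correct.

Record recovery in live cells at 37°C, noting their positions on a gridded dish. Then fix in cold 1:1 methanol:acetic acid for 20 minutes at −20°C, wash three times in PBS, perform FISH, and revisit those positions to count spots.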